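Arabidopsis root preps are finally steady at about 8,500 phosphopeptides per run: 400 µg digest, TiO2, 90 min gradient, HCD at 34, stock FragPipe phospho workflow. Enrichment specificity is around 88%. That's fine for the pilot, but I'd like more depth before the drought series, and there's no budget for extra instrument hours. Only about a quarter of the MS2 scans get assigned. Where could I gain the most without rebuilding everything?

My first bet is the search. At NCE 34 most serine and threonine phosphates fall off, so the stock workflow misses matches. Your enrichment is good, so leave it alone.

1. Re-search a few files in MSFragger's labile mode, which costs no instrument time. Replace variable phosphate with STY offsets of 0, 79.96633, 159.93266 and 239.89899. Enable delta mass localisation, a −18.01056 fragment remainder and neutral loss removal. Report shifts as variable modifications and localise in PTMProphet's lability mode, omitting phosphoric acid loss. Expect more gain in matches than sites.
2. Compare NCE 28 with 34 on one pooled sample, using two pilot or QC slots, especially if low-mass fragments dominate. The optimum varies by instrument, but is usually 27 to 30. Try both searches, since the labile advantage shrinks at lower energy.
3. Check whether the spectra are short of ions. If most MS2 scans reach maximum injection time, try about 100 ms and a higher precursor intensity threshold. Exclude singly charged ions and use about 30 seconds of dynamic exclusion.
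4. Check that Percolator is enabled, plus MSBooster if its model supports your phosphopeptide search. An open search on one file will reveal adducts, over-alkylation or nonspecific cleavage, which you can then fix in the prep or allow in the search.
5. Use match between runs in IonQuant for the drought series. It reduces missing values, although it won't improve the assignment rate.

Judge each change by confidently localised sites (probability at least 0.75), since assignment percentage can rise without adding depth. If gains are small, try DIA on the same gradient, which usually gives more complete quantification. Fix the method before the first drought sample runs.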